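If damage erases the signal by which I find things, my sample will be biased towards the undamaged. Today's reading gave me an example from antiviral testing.

A reporter virus turns cells green, then fuses and kills them, and the green fades. Some dead, fused cells stay on the dish and pass as uninfected. Untreated wells can therefore look deceptively mild, hiding a drug's benefit. The solution is to recognise fused cells by their clustered nuclei, which don't depend on the reporter.

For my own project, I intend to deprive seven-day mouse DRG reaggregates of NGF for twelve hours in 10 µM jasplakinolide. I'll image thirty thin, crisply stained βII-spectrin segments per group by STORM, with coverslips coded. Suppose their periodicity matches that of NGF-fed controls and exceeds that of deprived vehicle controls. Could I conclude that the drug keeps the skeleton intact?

Requiring crisp spectrin is like requiring green cells. A stretch that had lost the protein could never be among my thirty, and coding the coverslips wouldn't help. I could claim only that the remaining spectrin is ordered.

The comparison fails in one respect. The viral error can hide a benefit, whereas mine would exaggerate one, because here it is the drug that removes the signal. At 10 µM, jasplakinolide leaves most regions periodic but some devoid of spectrin, for no established reason. Withdrawal alone disrupts order and spares coverage.

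My counterpart to the nuclear stain will be βIII-tubulin. I'll choose axons by it, keeping to distal ones because healthy proximal axons appear weakly periodic. I'll add a drug-only group and report the proportion of tubulin length bearing spectrin beside the periodicity score.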